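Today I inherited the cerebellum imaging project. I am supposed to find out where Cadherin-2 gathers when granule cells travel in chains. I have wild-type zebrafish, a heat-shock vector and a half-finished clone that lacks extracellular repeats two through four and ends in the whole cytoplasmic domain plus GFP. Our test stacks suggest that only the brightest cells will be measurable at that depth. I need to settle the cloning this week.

If I select bright cells, I also select those with the most surplus tail, probably soaking up catenins. That clone looks too much like a migration-blocking dominant negative, although I am reasoning by resemblance.

I'll keep the extracellular deletion and cut again just beyond the charged residues following the membrane span, attaching GFP there. Losing the tail shouldn't cost me localization, because the shortened protein still pairs sideways with intact cadherin, and granule cells tolerate plenty of it. Before scoring, I'll check overlap with red full-length Cadherin-2 and whether bright cells depart and form chains normally.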